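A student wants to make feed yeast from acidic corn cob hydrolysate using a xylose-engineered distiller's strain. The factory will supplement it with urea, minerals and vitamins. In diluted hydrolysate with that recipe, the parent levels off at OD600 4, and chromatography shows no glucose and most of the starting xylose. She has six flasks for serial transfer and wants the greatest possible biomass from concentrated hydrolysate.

**1. What is the usual approach, and why might it fail?**
Evolving entirely in factory medium can reward tolerance alone, because growth ends before xylose use begins.

**2. What should she do instead?**
She should give most flasks 10 g/L yeast extract, restart at OD600 0.1 or less so that cells must adapt, and transfer after xylose disappears.

**3. Will the improvement survive without extract?**
It may in some isolates, but evidence from other feedstocks is thin. She must screen every line in concentrated factory medium, judging leftover xylose and biomass first.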